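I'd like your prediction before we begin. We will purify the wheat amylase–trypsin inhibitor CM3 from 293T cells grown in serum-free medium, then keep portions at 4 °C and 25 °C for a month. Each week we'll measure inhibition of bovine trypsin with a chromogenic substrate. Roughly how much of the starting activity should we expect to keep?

Carry-over of serum antitrypsin would be most people's concern, but your medium excludes it.

I doubt that there will be any starting activity. You are crediting a single engineered product with the abilities of its natural family, and those don't always survive a change of host and the loss of neighbouring subunits. The reason is unresolved for CM3. Expect readings near zero at both temperatures, which could be mistaken for immediate decay while telling you nothing about stability.

As far as is known, CM3 from human cells inhibits neither trypsin nor α-amylase, a failure shared by Pichia-expressed 0.19, CM1 and CM3. It does act on α-glucosidase, making that the best available readout despite scant evidence. Before storage, check that fresh protein slows yeast α-glucosidase dose-dependently at pH 6.8 and 37 °C, while a mock preparation does not. Follow p-nitrophenyl-α-D-glucopyranoside cleavage at 405 nm. If that works, repeat the titration weekly and calculate retention as 100 × IC50(fresh) / IC50(stored).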